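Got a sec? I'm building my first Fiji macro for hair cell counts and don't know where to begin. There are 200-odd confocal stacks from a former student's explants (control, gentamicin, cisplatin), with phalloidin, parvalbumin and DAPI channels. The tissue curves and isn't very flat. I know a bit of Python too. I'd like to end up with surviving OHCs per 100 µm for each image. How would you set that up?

I'd build a semi-automatic macro that proposes cells in 3D and lets you correct them. Count parvalbumin-positive bodies with healthy nuclei, and use phalloidin for orientation and to check their bundles. Counting bundles alone can modestly overestimate survival in neonatal explants, because cisplatin in particular can leave a bundle with no body beneath it.

1. Hand-count about 12 stacks spanning all treatments, using the Multi-point tool. Check that parvalbumin labels control OHCs well, since it can be weaker there than in inner hair cells.
2. Open Plugins > Macros > Record and process one stack to get your starter code. Import with Bio-Formats and confirm the voxel size and channel order.
3. On a maximum projection, outline the OHC region and draw a segmented line along the pillar cells. Save both in the ROI Manager. The line gives you length along the curve, and it should continue through damaged stretches. If the tissue slopes steeply, measure it in 3D with SNT.
4. Go back to the stack for detection, since projections merge cells and debris in uneven tissue. On parvalbumin, try background subtraction with a radius of about 15 µm, a 3D Gaussian blur of about 1 µm, and 3D Maxima Finder (3D ImageJ Suite) with radii near 3 µm in xy and 5 µm in z. Convert these to pixels.
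5. Keep the points inside your outline, then pause with waitForUser so you can remove those lacking an intact nucleus and add missed cells. Tally bodies without bundles separately, as they may be damaged but alive.
6. Save the points and a CSV row with filename, explant, cochlear position, count, length and 100 × count / length in µm. Controls should give roughly 35 to 45.

Compare with your hand counts in each treatment, then fix the settings and loop over the folder with getFileList. Use Python to code the filenames for blinding and to average by explant and region.

If touching cells defeat the detector, try Cellpose in 3D. With 200 stacks, clicking cells yourself while the macro handles opening, measuring and saving is also a reasonable few days' work.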